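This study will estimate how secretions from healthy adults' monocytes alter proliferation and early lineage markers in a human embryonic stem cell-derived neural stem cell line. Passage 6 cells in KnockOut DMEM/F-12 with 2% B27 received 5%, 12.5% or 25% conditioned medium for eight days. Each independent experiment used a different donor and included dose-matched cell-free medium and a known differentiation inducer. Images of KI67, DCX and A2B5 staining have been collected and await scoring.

Lineage markers can reveal an effect of conditioned medium only when the recipient culture is able to respond. In Neurobasal/B27, DCX and A2B5 may remain unchanged although KI67 declines, and cells at around passage 20 or beyond may lose the A2B5 response. Flat markers from such cultures call for a repeat with early-passage cells in KnockOut DMEM/F-12 with B27. The present study used that medium at passage 6, so the standard dose analysis will proceed without additional medium or passage arms.

1. Images will be scored blind to treatment, with the same thresholds for all wells in an experiment. Each marker will be expressed as a percentage of all cells counted.

2. Replicate wells will be averaged within each experiment and condition. The independent experiment will be the unit of replication.

3. The inducer wells will be checked as routine quality control, and any failure will be reported.

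4. Each marker will be fitted as percent positive ~ conditioning × dose + (1 | experiment), with dose treated as a category. Basal medium and passage are constant and need no terms. Because each experiment has its own donor, the random effect covers both.

5. After residuals have been inspected, conditioned medium will be contrasted with cell-free medium at each dose. Differences will be given in percentage points with 95% confidence intervals, and tests will be adjusted by Holm's method.

6. An increase in DCX or A2B5 will be read as an early neuronal or glial response. A narrow interval around zero will be read as little or no effect under these conditions, and a wide one as inconclusive.

The report will name the line, medium and passage. It will make no claim about terminal differentiation or about what happens in vivo.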